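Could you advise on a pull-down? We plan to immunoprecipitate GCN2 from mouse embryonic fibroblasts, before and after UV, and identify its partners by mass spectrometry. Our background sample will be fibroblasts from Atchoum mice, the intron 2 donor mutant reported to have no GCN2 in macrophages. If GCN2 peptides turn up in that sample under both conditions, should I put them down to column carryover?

Atchoum fibroblasts contain GCN2 whether irradiated or not, despite the macrophage report, probably because the faulty donor still allows some productive transcripts. Your peptides could therefore be real, and subtracting that sample could discard true partners. Many splice alleles are effectively null, but each needs checking in the cells being used. Blot your input lysates for total GCN2 beside wild-type dilutions and exon 12 deletion fibroblasts, expecting a band in Atchoum and none in the deletion. Use the deletion cells for your background pull-down.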